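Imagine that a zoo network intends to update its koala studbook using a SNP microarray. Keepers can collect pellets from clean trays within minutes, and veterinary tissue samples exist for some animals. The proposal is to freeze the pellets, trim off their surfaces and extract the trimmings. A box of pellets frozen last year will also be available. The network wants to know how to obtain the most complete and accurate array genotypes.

**1. Which step most deserves reconsidering, and what could replace it?**

Freezing the untreated pellet deserves it most. In capture-based koala genotyping, trimming frozen pellets leaves roughly two thirds of loci uncalled, compared with a near-tissue figure of one sixth after washing. To make a wash, invert an intact pellet ten times in 800 µL of PowerFecal Pro CD1 buffer in a 5 mL tube, within two hours of defecation. Take out the pellet, freeze the liquid immediately at −20°C, and extract it within a month.

**2. Will washing rescue last year's pellets?**

That is unknown, because the benefit is established only for washing before freezing. Those pellets need their own matched comparison of washing and trimming, covering both call rate and genotype agreement.

**3. How should the network choose for new collections?**

The gain is not established on arrays, so it should run washes and trimmings from matched pellets, stored as they would be in practice. It should compare uncalled fractions, since total DNA also reflects microbes and diet. It should adopt washing if more loci are called and the genotypes match veterinary tissue.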